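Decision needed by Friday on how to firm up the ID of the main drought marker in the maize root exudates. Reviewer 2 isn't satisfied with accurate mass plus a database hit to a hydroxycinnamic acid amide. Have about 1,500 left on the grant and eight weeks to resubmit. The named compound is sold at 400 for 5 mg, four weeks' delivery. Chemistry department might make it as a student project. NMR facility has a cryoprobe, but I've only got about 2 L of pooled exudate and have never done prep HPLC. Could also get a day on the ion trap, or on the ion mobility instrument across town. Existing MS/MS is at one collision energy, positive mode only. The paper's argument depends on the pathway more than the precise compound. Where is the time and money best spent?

Buy the standard this week. For 400 it gives the reviewer the direct comparison they want, and leaves four weeks after delivery. Confirm the isomer and shipping date when ordering.

Before paying, check that the acyl fragment in your existing spectrum fits the named compound (m/z 131 for cinnamoyl, 147 for coumaroyl, 163 for caffeoyl or 177 for feruloyl). Subtract it from the precursor to get the amine's mass. An oxygen on the other side of the amide bond gives the same formula and can give a similar spectrum, so a database hit can have both halves wrong. If they don't fit, order the isomer that does.

While you wait, collect MS/MS at about 10, 20 and 40 eV in both polarities, and look for evidence of the amine partner. Search your existing data for related amides that also respond to drought, since these strengthen the pathway argument. Use the ion trap day if the fragment assignments remain ambiguous.

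When the standard arrives, run it, the exudate and a roughly 1:1 spiked mixture in one sequence, in matched solvent. Co-elution and matching spectra support a Level 1 identification, and a second column chemistry makes it more convincing. Protect everything from light, because these amides undergo cis/trans isomerisation.

I'd skip NMR, since learning prep HPLC on 2 L of dilute exudate risks the whole sample for too little material. Student synthesis is too uncertain for eight weeks, and ion mobility is mainly useful if you suspect co-eluting isomers. Keep the remaining 1,100 for instrument time and perhaps the likeliest alternative isomer, ordered now if there is an obvious one.

If the standard is late or doesn't match, report the amide class that the diagnostic fragments support, at Level 3. Your pathway argument should still stand, provided both halves fit that pathway.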